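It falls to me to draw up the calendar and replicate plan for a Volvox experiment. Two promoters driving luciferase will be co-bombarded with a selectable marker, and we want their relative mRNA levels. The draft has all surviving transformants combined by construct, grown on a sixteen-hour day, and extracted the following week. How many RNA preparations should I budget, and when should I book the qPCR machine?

Before counting replicates, I should ask what is in each one. These are mixtures admitted on survival alone. If most members are mute, the measurement is largely baseline, and repeating it just makes a misleadingly small difference more precise.

Survivors here needn't express luciferase, so I could schedule a well-replicated false tie between promoters. In the related Chlamydomonas, non-expressers often dominate, and pooled RT-qPCR can lose differences that the enzyme assay retains, probably by dilution. That is sparsely documented and not universal among labs. For Volvox I can only suspect it until I've counted expressers.

So the calendar gains an activity screen ahead of any RNA work. I'll aim for 160 random transformants per construct, or the largest equal number we can get, reading luciferase against the parent and normalising to chlorophyll. If few express, I'll allow further time to expand the top five of each and retest them just before harvest. The machine gets booked after that retest. Splitting one pool into three tubes would still be one biological sample, so I'll budget ten individual extractions plus the parent, each with a no-reverse-transcriptase control. The analysis will have two outputs, the mRNA ratio among top expressers and the fraction expressing for each promoter.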